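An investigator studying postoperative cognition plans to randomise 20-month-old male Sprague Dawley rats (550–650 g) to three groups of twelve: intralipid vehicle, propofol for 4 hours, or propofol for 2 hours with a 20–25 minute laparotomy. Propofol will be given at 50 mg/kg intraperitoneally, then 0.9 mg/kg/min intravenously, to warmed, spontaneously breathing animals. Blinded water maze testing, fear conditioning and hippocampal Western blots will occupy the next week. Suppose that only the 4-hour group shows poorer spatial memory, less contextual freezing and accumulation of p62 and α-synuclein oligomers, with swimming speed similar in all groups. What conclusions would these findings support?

Similar swimming speeds argue against motor impairment, and deficits in two hippocampus-dependent tasks point to memory. Accumulated p62 and α-synuclein oligomers suggest reduced autophagic clearance, although static blots do not measure flux. Spontaneous breathing raises the possibility of hypoxia or hypercapnia. The infusion is an ordinary anaesthetic rate for rats, but respiratory depression could build over four hours in old, heavy animals, so blood gases are needed before attributing the effect directly to propofol's action on neurons.

The findings support the conclusion that this four-hour anaesthetic impairs early memory in aged male rats, whereas two hours with laparotomy does not detectably do so. Impaired autophagy is a plausible but unproven mechanism.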